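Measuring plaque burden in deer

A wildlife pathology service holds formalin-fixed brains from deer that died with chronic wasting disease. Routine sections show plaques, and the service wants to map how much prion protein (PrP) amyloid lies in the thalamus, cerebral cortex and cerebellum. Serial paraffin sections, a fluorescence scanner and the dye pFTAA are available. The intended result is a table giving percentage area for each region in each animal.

Begin by establishing that the dye labels the cores to be measured. Simply counting bright pixels assumes that oligothiophenes stain every amyloid, and they do not. In human cerebellum with the PrP F198S mutation, pFTAA and HS-84 can leave thioflavin S-positive cores dark while illuminating a surrounding zone, probably amyloid-β (Aβ). Both label neocortical A117V plaques, possibly because the filament fold differs. These observations are few and qualitative, so deer tissue needs its own pilot.

1. Prepare four neighbouring sections from each region. Assign one each to thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody, choosing antibodies that recognise the deer proteins. Terminal PrP antibodies can miss cores. Reserve formic acid retrieval for the immunostains.
2. Add tissue known to stain with pFTAA to every run. Without it, dark cores could merely reflect failed staining.
3. Identify cores from thioflavin S and PrP positivity, without consulting pFTAA. Then record pFTAA fluorescence separately within and around each core. Inspect Aβ in every animal, including the plaque margins. A lack of tau or freestanding Aβ plaques does not prove that fluorescence comes from PrP.
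4. Adopt pFTAA only where it reproduces the reference cores. This decision matters most, because an unsuitable dye can lose nearly all core area while still giving a bright image. If it fails, use thioflavin S, and investigate any fluorescent rings by Aβ double labelling.
5. Draw core masks and review them against both immunostains. Thioflavin S also binds Aβ, so cut away any Aβ rim that has merged with a core.
6. Compute amyloid load as 100 × confirmed core area / sampled tissue area.

Tabulate total PrP-immunopositive area as a separate quantity. It includes diffuse, nonamyloid material and cannot stand in for amyloid load.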